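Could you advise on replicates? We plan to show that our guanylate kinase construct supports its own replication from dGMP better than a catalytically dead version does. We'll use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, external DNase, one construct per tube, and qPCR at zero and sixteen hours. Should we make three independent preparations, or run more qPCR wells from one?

Before counting replicates, I'd ask whether a mobile product could be credited to the wrong source, since that makes mere recipients look like producers. In plant roots, a fluorescent reporter can slip into adjoining cells and suggest promoter activity there.

Your membrane allows something similar: inactive templates amplify when incubated with producer liposomes, probably on leaked nucleotides. But that confusion needs both genotypes in one suspension, and each of your tubes holds only one. Liposomes in the active tube may well feed each other, yet any extra replication still comes from that construct. Nothing can reach the dead control.

So keep your membrane and make three independent preparations, running both constructs side by side each time. Extra wells measure only the qPCR's own scatter, so duplicates will do. Calculate fold amplification for each tube, and compare the log values, paired by preparation.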